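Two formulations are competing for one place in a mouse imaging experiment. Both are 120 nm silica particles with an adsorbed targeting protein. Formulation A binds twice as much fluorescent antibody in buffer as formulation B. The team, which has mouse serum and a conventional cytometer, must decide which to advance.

Write serum signal as S = aB, where B is buffer signal and a is the fraction remaining. A therefore leads only if its fraction exceeds half its rival's. Sparse evidence puts a around 0.05–0.20 in 50% serum, even with free target removed, so rankings could reverse.

Measure S directly at saturation, unwashed, in verified depleted serum, subtracting background. Use matched concentrations that illuminate many particles per event, since singles vanish into noise. Exclude protein loss by labelling after serum exposure and washing, and quenching by adding serum after labelling. Rank by S, then test uptake.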